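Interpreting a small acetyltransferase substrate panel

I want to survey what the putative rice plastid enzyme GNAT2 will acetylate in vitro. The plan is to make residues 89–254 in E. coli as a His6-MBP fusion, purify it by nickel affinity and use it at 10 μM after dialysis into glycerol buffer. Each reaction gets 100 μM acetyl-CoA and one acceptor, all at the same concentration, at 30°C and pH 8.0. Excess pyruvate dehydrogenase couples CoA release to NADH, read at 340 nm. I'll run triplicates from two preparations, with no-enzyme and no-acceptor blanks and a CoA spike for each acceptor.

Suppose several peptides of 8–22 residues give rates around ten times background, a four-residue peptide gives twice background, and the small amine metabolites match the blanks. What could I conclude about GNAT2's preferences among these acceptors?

Let's follow the enzyme into the cuvette. It has been made without its transit peptide, eluted from nickel and dialysed into glycerol, and it now meets acetyl-CoA at pH 8.0, close to conditions in an illuminated stroma. Each turnover releases CoA, which pyruvate dehydrogenase converts back to acetyl-CoA. So from minute to minute our enzyme sees a steady donor supply and little inhibitory CoA, while the spikes tell us whether any acceptor upsets the readout.

We might worry about the MBP, which at roughly 40 kDa is twice the size of its passenger. Could it block the site or distort the fold? To create our ranking, it would have to admit 22-residue peptides while excluding a tetrapeptide and small amines, which is the opposite of what simple obstruction predicts. Some fusion molecules may be soluble but misfolded, but that lowers the active concentration equally for every acceptor. A selective reshaping of the site is possible, but unlikely with a tethered tag and clear peptide turnover.

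Next, what happens when the enzyme meets an amine it handles slowly? It may release too little CoA to rise above background hydrolysis. Because we use one acceptor concentration, weak binding and slow chemistry also look alike. That limits what a negative means, but it cannot erase a tenfold signal from the peptides.

We can therefore conclude that, under these conditions, this GNAT2 construct prefers the longer peptides, accepts the tetrapeptide weakly and shows no detectable activity on the amines. Subtracting background gives roughly nine units against one, although the smaller rate is less precise. That supports a peptide or protein acetyltransferase. It leaves open slow metabolite acetylation, whether length or sequence drives the preference, and whether the acetyl group lands on an N-terminus or a lysine.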